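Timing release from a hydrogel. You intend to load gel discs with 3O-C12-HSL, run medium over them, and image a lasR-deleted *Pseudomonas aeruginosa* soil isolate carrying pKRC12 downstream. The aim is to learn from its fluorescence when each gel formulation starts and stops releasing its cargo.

Reporter fluorescence requires a working receptor and can outlast the signal. In strain PUPa3, pKRC12's own lasR gives no detectable activity, and the glow takes hours to disappear. Brightness therefore may not track release. Results differ among labs, so check your isolate with pure signal, starting with a ΔlasI, lasR-intact sensor until complementation is confirmed. Calibrate from about 1 nM to at least 10 µM, establish the plateau, and time recovery after low and high doses. If recovery is too slow, collect timed fractions and assay each with fresh cells.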